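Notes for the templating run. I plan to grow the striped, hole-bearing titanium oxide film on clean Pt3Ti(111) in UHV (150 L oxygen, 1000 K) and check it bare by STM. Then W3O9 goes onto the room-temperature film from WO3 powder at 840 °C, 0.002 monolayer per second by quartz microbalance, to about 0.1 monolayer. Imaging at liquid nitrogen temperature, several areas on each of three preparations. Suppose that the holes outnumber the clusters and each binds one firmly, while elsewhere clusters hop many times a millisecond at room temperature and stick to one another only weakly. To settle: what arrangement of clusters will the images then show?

The arrangement depends on whether a cluster finds an empty hole before it joins other clusters. Deposition lasts 50 seconds. Taking a monolayer as roughly one cluster per square nanometre, the final density is about 0.1 per square nanometre. Holes spaced roughly 1.5 to 2 nm apart would offer 0.25 to 0.4 sites per square nanometre, consistent with the assumed excess, so the traps do not run out.

One risk is that clusters meet in transit and nucleate islands. Reaching an empty hole should take tens of hops, or roughly 10 milliseconds at most, whereas the area around each hole receives a new cluster only every two to three minutes. The mobile population is therefore around 0.00002 per square nanometre or less, some ten thousand times below the density of empty holes. The flux would have to rise by orders of magnitude for encounters to compete. Meetings with already trapped clusters will be more common, but weak cohesion lets the newcomer move on.

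A second risk is that cooling freezes clusters between holes. Capture is complete well within a second of closing the shutter, while transfer and cooling take minutes, so almost nothing mobile remains to freeze.

The images should show isolated W3O9 clusters, one per occupied hole, in registry with the stripes. Roughly a quarter to two fifths of the holes would be filled on these estimates, giving dotted rows with irregular gaps and separations along each row that are multiples of the hole spacing. The film between holes should be largely bare, with few aggregates.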